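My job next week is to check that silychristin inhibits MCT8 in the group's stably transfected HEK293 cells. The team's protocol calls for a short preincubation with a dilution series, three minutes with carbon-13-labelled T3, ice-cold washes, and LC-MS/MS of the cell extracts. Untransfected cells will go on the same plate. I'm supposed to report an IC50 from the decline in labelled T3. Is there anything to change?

Silychristin makes me pause, because I know one setting in which looking for a decrease fails. Brain organoids kept for weeks on periodic feeds of high T3 express more of the hormone's target genes with the inhibitor than without it. If I were inferring transport from HR or KLF9 in such cultures, I'd need to follow T3 disappearance from the medium instead.

But what will my instrument actually see? It will see labelled hormone that got into the cells during three minutes. That is uptake itself, and no transcriptional response enters the argument. Less label means less entry.

So the ordinary controls are enough. I'll keep solvent concentration and timing equal across wells, check that the cells stay attached through the washes, and normalise to protein. At each dose I'll subtract the untransfected signal, then express the remainder as a percentage of the vehicle value. I'm keeping the protocol as written and will fit the IC50 to the fall in cellular label.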